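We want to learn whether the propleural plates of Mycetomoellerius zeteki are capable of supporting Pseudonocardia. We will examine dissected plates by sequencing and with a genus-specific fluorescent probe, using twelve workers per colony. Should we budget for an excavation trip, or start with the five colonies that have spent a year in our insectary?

Mistaking some other white bloom for Pseudonocardia is a common worry, but your sequencing and probe address that. Insectary ants do raise the question of incidental company being recorded as a natural partner. Captives can acquire cuticular bacteria that wild workers lack, despite the stability seen in Acromyrmex, and so inflate lists of natural hosts. Whole-ant extracts do likewise by including gut strains.

Those errors require either a claim about wild ants or uncertainty about location. You are looking directly at plates and asking what they can support. A population established indoors answers that perfectly well, whereas wild workers may have none to show you.

Start with your five colonies, run both assays as planned, and report established growth as capacity to host the bacterium.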